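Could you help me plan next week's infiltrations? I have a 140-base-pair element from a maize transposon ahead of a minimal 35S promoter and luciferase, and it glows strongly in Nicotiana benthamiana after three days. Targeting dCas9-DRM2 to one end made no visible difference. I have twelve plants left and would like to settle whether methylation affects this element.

Calling it insensitive now could be a false negative, because the leaf may already have methylated it. Spend those plants on demethylation with dCas9-TET1. Within leaves, compare central, terminal and scrambled guides separately, using active TET1, dead TET1 and dCas9 alone. Divide active TET1's targeting/scrambled ratio by dead TET1's. Values consistently below one mean methylation supports activity, and values above one mean repression. Evidence for host methylation is indirect, so bisulfite sequence scrambled and targeted samples. If the baseline looks saturated, move methyltransferase tests to budding yeast, which lacks DNA methylation.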